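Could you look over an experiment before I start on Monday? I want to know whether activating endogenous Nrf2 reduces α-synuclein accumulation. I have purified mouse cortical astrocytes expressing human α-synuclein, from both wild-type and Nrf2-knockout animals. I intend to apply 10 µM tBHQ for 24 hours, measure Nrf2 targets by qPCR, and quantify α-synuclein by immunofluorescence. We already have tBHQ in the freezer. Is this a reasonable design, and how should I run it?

Your design is reasonable, and you can use the tBHQ you have.

That compound can mislead in cortical neurons. They repress the Nrf2 gene and have weak antioxidant defences, and even after de-repression, tBHQ can induce Nrf2 targets without lowering α-synuclein. Its own oxidative stress may cancel the benefit, so neuronal work calls for comparing activators by Jun induction at equal Nrf2 activation.

Your cells are astrocytes, which express Nrf2 and do lower α-synuclein in response to 10 µM tBHQ. You need neither a de-repressing drug nor a search for a gentler activator.

1. Plate both genotypes at the same density, with parallel wells for RNA and staining. Use several independent culture preparations.
2. Give each genotype either 10 µM tBHQ or the same amount of solvent.
3. Collect RNA at 8 hours and measure Srxn1, adding Hmox1 and Nqo1 if you wish. Induction in wild-type cells confirms that your stock is active.
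4. Fix the remaining wells at 24 hours and stain for α-synuclein. Image them with identical settings and with treatment labels hidden.
5. Measure signal per cell and record cell counts, as you would for any drug treatment.
6. Average the wells within each preparation. Estimate the change from vehicle in each genotype, then test whether those changes differ.

The knockout comparison matters most. A fall in wild-type astrocytes that disappears in knockout cells supports an effect through Nrf2, whereas an equal fall in both points to another action of the drug.

Report the outcome as a change in α-synuclein burden in astrocytes. Staining at one time point does not measure degradation rate, and any claim about neurons would need its own experiment.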